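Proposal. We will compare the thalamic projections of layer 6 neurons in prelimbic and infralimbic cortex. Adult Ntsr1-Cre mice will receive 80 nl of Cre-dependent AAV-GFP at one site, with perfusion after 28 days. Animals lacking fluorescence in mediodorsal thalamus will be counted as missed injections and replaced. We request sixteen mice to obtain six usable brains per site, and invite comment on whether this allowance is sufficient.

Review. The allowance can't be judged yet, because the exclusion rule defines technical success as getting the expected answer, and the expectation is imported from another region. Where a targeting tool selects different cells in its new setting, such a rule rejects sound experiments and hides the evidence that would correct it.

Thalamic fluorescence is a fair expectation of Ntsr1-Cre in motor cortex. Should the line label another projection class at these sites, well-placed injections would be scored as misses, and no number of replacements would be enough.

That is a real possibility, though laboratories have obtained different results from small numbers of mice. Prefrontal injections in GN220 can label relatively few neurons, confined to layer 5a, with a dense projection to nucleus accumbens. In a line listed as GN209, they label predominantly layer 6 corticothalamic neurons, plus scattered layer 5 cells. It is not known whether founder line causes the discrepancy.

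Please confirm and state your line, and budget a pilot at each site, with separate motor cortex injections as a check on mice and virus. Assign layers using calbindin, Ctip2 and FoxP2. Immunostain GFP, image accumbens alongside thalamus, and count labeled somata before calling a projection absent. Define a miss by injection position, and calculate the allowance on that basis. If layer 6 proves unlabeled, pilot FoxP2-Cre before ordering the cohort.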